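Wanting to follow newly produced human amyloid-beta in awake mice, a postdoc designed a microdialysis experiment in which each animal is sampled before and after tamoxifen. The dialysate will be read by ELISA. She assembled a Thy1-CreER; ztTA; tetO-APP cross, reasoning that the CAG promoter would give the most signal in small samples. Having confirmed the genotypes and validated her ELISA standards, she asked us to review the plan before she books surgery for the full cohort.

Correct genotypes and a good standard curve do not show that these mice will make human APP. With neuronal CreER and this responder, the ztTA converter can produce no detectable transgene, even though it performs well with fluorescent reporters. Changing the instrument does not help, because without the human precursor there is no human amyloid-beta to collect.

We recommend building the cross with ROSA-LNL-tTA, from which she can expect total APP at roughly double or triple the normal level. Surgery should wait until the chosen combination passes a tissue check. She should induce about four eight-week-old triples, harvest two weeks later, and probe brain lysates with 6E10 beside a known positive. Nontransgenic, responder-only and converter-plus-responder mice provide controls, while untreated triples reveal leak that would affect her baseline samples. She can then quantify total APP with Y188, normalizing to GAPDH and the nontransgenic mean.

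The case against ztTA is limited to one laboratory and one induction regimen, so including her current triples will show whether it applies to her colony.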